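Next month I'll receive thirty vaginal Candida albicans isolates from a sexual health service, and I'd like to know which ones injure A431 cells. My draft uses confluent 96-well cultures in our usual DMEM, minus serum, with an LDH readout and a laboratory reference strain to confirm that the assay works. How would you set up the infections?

I'd begin in RPMI-1640 without serum or phenol red, if your cells tolerate it. Add one yeast per 100 cells and collect supernatants at 24 hours.

Most vaginal isolates filament in buffered RPMI, but they can fail to in shaken, serum-free DMEM, where the reference still does. Your control could thus succeed while damaging isolates go unnoticed.

Whether RPMI improves detection remains unsettled, so pilot five isolates in both media at that dose and a higher one, with reference, uninfected and lysed wells. Keep DMEM if both give clear, similarly ordered signals. If only RPMI reveals damage, screen there.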